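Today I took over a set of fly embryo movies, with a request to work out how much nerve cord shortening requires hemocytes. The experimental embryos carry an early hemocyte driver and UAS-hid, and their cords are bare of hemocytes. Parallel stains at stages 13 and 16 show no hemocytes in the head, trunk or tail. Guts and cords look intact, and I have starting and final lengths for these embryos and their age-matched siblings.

A bare cord would worry me if the cells were merely stuck in the head, as happens with dominant-negative Rac. There they go on laying down collagen IV, and the added damage exaggerates the need for hemocytes. But these heads are empty before condensation starts and stay empty, so no stranded cells are there to overload them.

I can use the ordinary comparison. For each embryo I will take S = (starting length − final length)/starting length, then report 1 − S(hid)/S(siblings), using group means, as the share of shortening lost without hemocytes.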